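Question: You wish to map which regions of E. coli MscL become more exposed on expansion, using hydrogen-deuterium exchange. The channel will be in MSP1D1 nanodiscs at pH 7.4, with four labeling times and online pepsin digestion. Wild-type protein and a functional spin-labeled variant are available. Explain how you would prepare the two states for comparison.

Model answer: The design asks a confined patch of lipid to impose a conformation. Properties measured in extended membranes may not survive confinement, one proposed reason being that an underfilled patch has to stretch to its rim. Here the scaffold forms that rim. Choosing a short lipid to flatten MscL could produce a comparison of closed with closed, falsely suggesting that expansion exposes very little.

The useful lipid cannot be deduced from bulk thickness. Thin DMPC leaves the channel closed in discs, whereas high-melting DSPC favors expansion. I would therefore compare DSPC with a closed DOPC reference. Each would be assembled near 1:1:80 protein:scaffold:lipid for 40 minutes at room temperature, followed by overnight detergent removal at 4 °C. I would first check by DEER that the variant shifts away from closed distances in DSPC, then prepare wild-type discs identically for exchange.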